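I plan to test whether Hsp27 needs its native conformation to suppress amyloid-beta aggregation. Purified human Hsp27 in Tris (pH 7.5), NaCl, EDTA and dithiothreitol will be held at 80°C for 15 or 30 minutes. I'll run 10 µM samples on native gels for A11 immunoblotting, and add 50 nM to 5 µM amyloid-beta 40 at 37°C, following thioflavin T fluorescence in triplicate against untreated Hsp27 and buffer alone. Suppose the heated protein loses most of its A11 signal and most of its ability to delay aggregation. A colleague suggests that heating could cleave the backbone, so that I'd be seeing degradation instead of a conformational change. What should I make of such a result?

The blot responds to an A11 epitope on protein that enters the gel and transfers, while the thioflavin T delay depends on Hsp27 being available to intercept amyloid-beta. Extensive fragmentation could reduce both, so your colleague's idea is logically possible. It would, however, require cleavage of most of the molecules within 15 to 30 minutes. Tris falls to roughly pH 6 to 6.5 at 80°C, but even susceptible aspartyl bonds generally need stronger acid or much longer heating to break extensively. I would expect a few percent cleavage at most. EDTA also suppresses metal-catalysed damage, and a purified preparation should contain little protease. In contrast, 80°C is hot enough to unfold Hsp27's alpha-crystallin domain.

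The more plausible complication is that unfolded protein aggregates and stays in the well, or sticks to the tube. That would still begin with a conformational change, but the signals could then fall because less protein was available, even if the epitope survived. Most of the protein would have to be lost this way, which should be obvious on a stained native gel. If heating had left no lasting structural change, you would expect the same bands, A11 signal and delay as in the untreated sample.

I would take the result as evidence that heat disrupts the native fold or assembly needed for both A11 recognition and suppression of aggregation, with degradation an unlikely explanation. Run heated and untreated samples on reducing SDS-PAGE, before and after centrifugation, and stain a duplicate native gel. I expect an essentially undiminished full-length band near 27 kDa, which would answer your colleague, and the supernatant will tell you whether to describe the protein as soluble but altered or as aggregated. The parallel losses would not by themselves show that the A11 epitope is the site acting on amyloid-beta.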